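Broad measurements understate narrow changes. Trypanosome parasites fed acetate tagged with heavy carbon show no detectable label in their total fatty acids, although they are making them. The new molecules are probably swamped by a large pool, partly scavenged from the medium.

In fruit flies, certain brain regions are much larger in males. They cut across the traditional anatomical compartments, so measuring those compartments misses them. In both cases, the responsive part gets counted with its surroundings.

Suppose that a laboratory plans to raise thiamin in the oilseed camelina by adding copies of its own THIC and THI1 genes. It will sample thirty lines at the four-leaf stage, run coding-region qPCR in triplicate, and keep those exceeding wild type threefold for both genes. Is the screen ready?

Here too, one number covers the part of interest and its background, which can drown it. The background is native RNA, and it may even shrink as transgenic RNA rises, causing good lines to miss the cutoff.

In Arabidopsis seedlings, both totals can remain ordinary while free thiamin climbs more than tenfold. The native genes seem to be turned down, including THI1, which has no vitamin-sensing riboswitch. Whether camelina does this needs checking before anything is discarded. Add primers specific to each construct's transcript, verify that untransformed plants are negative, and measure thiamin and each of its phosphates. Keep lines with active transgenes and raised vitamin, whatever their totals.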